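Read hastily, a millisecond flicker from tagged surface receptors looks like the tag blinking. But a confocal focus is far deeper than a membrane, and receptors moving inside the cell flicker through it too. If I called that blinking, I would be counting internal receptors as surface ones.

My other reading was on purified virus shells. Host RNA that bands with them and resists digestion looks like cargo, yet some turns up in preparations from virus-free cells, possibly shielded by cellular complexes. Both methods credit a structure with material that is merely close by.

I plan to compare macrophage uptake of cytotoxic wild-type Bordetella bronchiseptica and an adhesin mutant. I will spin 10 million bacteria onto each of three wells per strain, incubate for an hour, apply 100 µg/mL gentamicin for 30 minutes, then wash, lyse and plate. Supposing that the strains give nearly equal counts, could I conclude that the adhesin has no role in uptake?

I would be inferring location from whatever a whole well yields. Anything that stays outside and withstands the clearing step then joins the total. Gentamicin is my nuclease, the macrophage is my shell, and adherent survivors are the RNA that was never packaged. They would inflate both counts and could pull their ratio towards one. True recovery can be just 0.01% of input, or 1,000 colonies, whereas 99.9% killing leaves 10,000 bacteria before washing. A twofold difference could shrink to about 1.1-fold, so equal counts would not clear the adhesin.

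Killing this species in 30 minutes can take about 1 mg/mL, ten times my enteric dose. That figure rests on one strain background, so I will expose each full inoculum, without cells, to 0.25, 0.5, 1 and 2 mg/mL for 30 minutes, wash, and plate everything. I want the lowest dose that repeatedly leaves no colonies. I will also drop the spin, because forced contact hastens damage and lets gentamicin into the macrophages.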